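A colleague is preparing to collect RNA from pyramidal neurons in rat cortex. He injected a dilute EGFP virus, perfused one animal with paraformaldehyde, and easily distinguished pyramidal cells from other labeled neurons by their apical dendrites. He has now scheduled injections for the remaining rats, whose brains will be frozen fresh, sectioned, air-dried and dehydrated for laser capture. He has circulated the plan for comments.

The perfused pilot is misleading, since fixation holds soluble EGFP in place. In unfixed, air-dried sections, that signal will be gone within minutes. He should inject eNpHR3.0-YFP or ChR2-YFP at similarly sparse density, because direct fusions to multipass membrane proteins keep dendrites visible through ethanol and xylene. Rat cortex is untested, so he should repeat the pilot without fixative.

EGFP would merit a trial if cell bodies were enough, using freshly embedded tissue and sections frozen right up to rapid dehydration. His selection depends on dendrites, which calls for the fusion.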